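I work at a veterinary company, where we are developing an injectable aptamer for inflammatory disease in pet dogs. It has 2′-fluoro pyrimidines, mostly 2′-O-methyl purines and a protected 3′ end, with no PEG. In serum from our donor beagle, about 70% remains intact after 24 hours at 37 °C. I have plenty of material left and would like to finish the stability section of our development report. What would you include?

All of your serum came from one dog. Among humans, differences in serum nucleases can move a modified aptamer's half-life more than tenfold. That evidence is sparse and may not carry over to dogs, so check whether your beagle is giving you an easy pass.

Collect serum from at least three unrelated dogs, without pooling or heat inactivation. Order the PEG-free pegaptanib oligonucleotide as a yardstick, because rapid loss alone cannot distinguish aggressive serum from a fragile candidate.

Test both molecules in every serum at 37 °C, keeping concentration and serum fraction the same. Quench samples at 0, 5, 15 and 30 minutes, continuing at 1, 2, 4, 8 and 24 hours. Fit full-length band intensities from denaturing PAGE to exp(−kt), and tabulate 0.693/k and the candidate-to-yardstick half-life ratio for each dog. If neither decays, ranking them requires a more active serum.

Matching the yardstick in the most active serum, with adequate survival elsewhere, supports continuing. Pegaptanib is a human eye drug, however, so systemic exposure must still be measured in dogs.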